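This entry covers purifying detergent-extracted E. coli formate hydrogenlyase to study how its loosely bound formate dehydrogenase subunit, FdhF, attaches. The usual precaution for an oxygen-sensitive enzyme, working anaerobically under 3–4% hydrogen, yields a complex that has high hydrogen-uptake activity but has lost essentially all its FdhF. Purification in air retains FdhF at partial occupancy, enough to resolve its contacts with HycB and HycF. The anaerobic loss can persist across lysis methods.

FdhF probably binds more weakly when the complex is reduced, as expected under hydrogen. Other differences in chamber handling could instead release it, or oxidative modification in air could stabilize the contact artificially.

For the FdhF interface, purify in air and report the contacts as those of the air-exposed complex. Expect hydrogen-uptake activity to be roughly 20-fold lower and the [NiFe] site and proximal cluster to be impaired, probably by oxygen. Some complexes also lose the membrane subunits HycC and HycD.

One way to purify the complex uses an internal ten-histidine tag after Gly-83 of HycE. Resuspend 10–20 g of cells, grown by anaerobic glucose fermentation, in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, with 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors. Lyse by two passes at 1.8 kbar, clear at 4,000g for 15 minutes, and pellet membranes at 100,000g for one hour. Extract for one hour in the same buffer with 0.5% lauryl maltose neopentyl glycol (LMNG), then use 0.005% in later buffers. Load a 5 mL nickel column at 50 mM imidazole, wash with six column volumes, and run a gradient to 1 M, collecting at 70–300 mM. Concentrate to 2–4 mg/mL, gel-filter, and take the earlier of the two main peaks, since the later lacks the membrane subunits.

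High hydrogenase activity does not show that FdhF is present. Check that its 80 kDa band co-elutes with the Hyc subunits, and confirm its identity by mass spectrometry.

This trade-off holds for the tagged E. coli complex in Tris, NaCl, DTT and LMNG, so recheck retention after changing buffers. Before scaling up a related complex or relying on hydrogen-free nitrogen, split one cell batch between atmospheres with matched lysis, time and temperature. Compare activity and the ratio of loose to tagged subunit.

For hydrogenase activity, active-site structure or better retention of the membrane subunits, purify anaerobically, below 1 ppm oxygen, with degassed buffers equilibrated in the chamber for over 24 hours. When FdhF contacts are the target, purify in air by default.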